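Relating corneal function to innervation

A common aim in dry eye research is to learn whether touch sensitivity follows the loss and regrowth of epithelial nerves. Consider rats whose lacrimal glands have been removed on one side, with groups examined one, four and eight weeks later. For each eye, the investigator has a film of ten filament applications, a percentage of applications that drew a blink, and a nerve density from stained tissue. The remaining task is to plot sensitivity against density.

The meaning of this plot depends on which blinks enter the percentage. A week after excision, an eye may blink less than its control while pressed, yet blink readily as the filament leaves. Pooling these events can assign the highest apparent sensitivity to poorly innervated corneas, distorting or even reversing the relationship.

The films should therefore be rescored first. A pressure blink begins between contact and the departure of the tip. A release blink is a new closure beginning just afterward. Half a second is an untested starting window, to be settled on blinded pilot footage. Each application is classed as pressure only, release only, both or neither.

For N valid applications, sensitivity is 100 × (pressure only + both) / N, and this is the value to plot against density. Report 100 × release only / N and the sum of the two scores alongside it at every time point.

Evidence for the early reversal is limited, so check whether pressure and combined scores disagree in your own animals. Any association with nerve density remains correlational.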